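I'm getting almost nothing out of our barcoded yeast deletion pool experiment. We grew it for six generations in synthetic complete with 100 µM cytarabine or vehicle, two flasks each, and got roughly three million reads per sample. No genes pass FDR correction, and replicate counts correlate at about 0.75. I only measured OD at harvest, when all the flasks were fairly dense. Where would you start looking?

My first suspicion is that cytarabine barely inhibited growth. Standard yeast lacks the deoxycytidine kinase that activates it.

- Check drug activity first. Run growth curves at 0 to 1 mM with the parent and a rad52 mutant, including an MMS control. If only MMS works, introduce human DCK and adenosine kinase (ADK) on one construct. Native uptake can suffice in medium lacking thiamine, adenine, uracil and leucine, with auxotrophies complemented accordingly. Pilot this in your background before rebuilding the pool, adding the transporter hENT1 if sensitivity stays weak despite kinase expression.
- Dense harvests can hide growth delays, and six generations gives little separation. Aim for 10 to 20% inhibition over 15 to 20 generations, diluting to stay below OD 1.
- A correlation of 0.75 suggests bottlenecking or PCR noise. Re-amplify one DNA sample twice: disagreement implicates library preparation. Keep at least 300 cells per strain throughout, and use three or four replicates.

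Your depth is adequate if most reads map, so I wouldn't resequence.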